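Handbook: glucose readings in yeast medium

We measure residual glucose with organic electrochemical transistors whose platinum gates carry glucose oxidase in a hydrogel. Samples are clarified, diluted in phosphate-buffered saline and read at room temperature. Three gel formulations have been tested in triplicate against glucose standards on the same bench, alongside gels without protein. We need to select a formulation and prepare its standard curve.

1. Compare the formulations at room temperature as usual. Mapping polarity across temperatures is needed when aptamer refolding generates the signal, which can vanish or reverse despite binding. These gates oxidize peroxide made by an enzyme, so that mechanism is absent.
2. Subtract the blank and check the protein-free gels, to exclude background responses.
3. Choose the most sensitive reproducible formulation and fit its standards over the working range, so that samples can be interpolated.
4. Read samples alongside standards, because enzyme activity varies with temperature and age.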